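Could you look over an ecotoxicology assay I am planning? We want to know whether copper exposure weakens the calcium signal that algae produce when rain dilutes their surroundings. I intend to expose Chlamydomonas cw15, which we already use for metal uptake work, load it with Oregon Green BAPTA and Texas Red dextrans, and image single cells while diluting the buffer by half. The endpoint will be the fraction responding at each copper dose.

Change to a walled wild type first. Although cw15 lacks a normal wall and might seem more osmosensitive, such strains can give no hypo-osmotic spikes, leaving copper nothing to inhibit. The evidence is limited, so if you keep cw15, test walled cells beside it.

Halving the buffer is also too gentle. Switch rapidly to deionized water with 50 µM CaCl₂, and count green/red rises exceeding 3% above baseline for at least two consecutive frames. Confirm that roughly half or more of unexposed walled cells respond before starting the dose series.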